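A mouse cheek that measures 100 cubic millimetres by calipers may hold almost no tumor. Small growths sit inside muscle, and the jaws span both tissues. The smaller the tumor, the more of the reading belongs to something else, so animals can be enrolled with nothing to treat.

A strong protein band can be equally empty. Non-infectious virus-like particles are assayed by pelleting their structural protein, but a mutant unable to assemble them may still yield plenty, probably as aggregates on shed membrane. Microscopy exposes the difference. Each method responds to more than the object it is said to measure.

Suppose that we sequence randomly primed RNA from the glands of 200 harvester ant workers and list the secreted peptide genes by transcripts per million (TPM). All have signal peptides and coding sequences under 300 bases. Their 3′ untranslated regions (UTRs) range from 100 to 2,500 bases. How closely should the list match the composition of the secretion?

TPM, too, responds broadly, since it accepts reads from anywhere in a transcript. A long UTR surrounds the measurement with extra material, as muscle or pelleted debris does. This is harmless when coverage is even, but some ant peptide genes have much greater depth over the UTR. Neither the cause nor the frequency is known, so length alone cannot identify them. Any that are present will rank too high, and a supposed major product may be scarce or undetectable.

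The list should therefore be rebuilt from coding-sequence coverage. Verify each start and stop codon, count the aligned bases between them, and divide by coding length. Express this depth per million of the summed depths of all coding genes. View the reads for every leader and every gene that moves sharply, and prefer the coding rank wherever UTR reads explain the disagreement. Even then, differences in translation, processing and stability make mass spectrometry a worthwhile check.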